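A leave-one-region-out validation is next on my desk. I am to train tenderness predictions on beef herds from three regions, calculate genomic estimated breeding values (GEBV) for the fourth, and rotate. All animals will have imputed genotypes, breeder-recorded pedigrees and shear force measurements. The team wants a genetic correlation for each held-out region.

Rotating regions keeps training separate, but I am still fitting GEBV from imputed genotypes against recorded pedigrees. In beef cattle, that combination can yield GEBV heritability estimates down to about 0.4, so I cannot safely lock the residual near zero as though heritability were 1. Each region's bivariate REML fit needs a freely estimated GEBV residual variance. The animals carry both records, so I need the residual covariance too. I will script all four fits that way and tabulate GEBV heritability beside each genetic correlation, with standard errors throughout.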